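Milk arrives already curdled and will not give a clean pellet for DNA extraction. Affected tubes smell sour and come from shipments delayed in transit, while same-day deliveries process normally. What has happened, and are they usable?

The milk has almost certainly warmed in transit and soured. Bacteria fermented lactose to acid, and as the pH approached 4.6 the casein coagulated, trapping cells and fat. A pH reading well below the normal 6.6 to 6.8 confirms it.

These tubes are unusable for bacterial counts or community profiling, because the population has changed and no extraction can undo that. Request replacements. They are usually still suitable for animal genotyping and may serve for detecting a specific organism, although negatives are less reliable and positives say nothing about the original level.

To salvage one, homogenize it and mix 1 mL with 9 mL of 2% trisodium citrate at 40 °C until the curd disperses, bringing the pH to about 7 if needed. Spin cold at 6,000 to 10,000 g for 10 minutes, remove the fat, wash twice in PBS and extract with a generous proteinase K digestion. If lumps persist, put about 200 mg of curd directly into a food DNA kit. Avoid using just the whey, since most cells are in the curd.

For future shipments, use insulated boxes with ice packs and dispatch early in the week. Where delays are likely, freeze at source and ship on dry ice, or add bronopol if culture is not required.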